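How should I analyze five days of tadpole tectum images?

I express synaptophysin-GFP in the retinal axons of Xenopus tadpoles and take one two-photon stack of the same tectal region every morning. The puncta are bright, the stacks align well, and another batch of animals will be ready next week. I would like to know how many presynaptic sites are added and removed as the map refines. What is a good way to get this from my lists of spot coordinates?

Best answer: Reduce each morning's list to a count, and follow individual puncta only in rapid movies. Developing puncta can move, split and merge within minutes. One that relocates overnight is scored as both a removal and an addition, probably most often in younger animals. Large puncta move too, so a size cutoff leaves the error, and a wider search radius picks up neighbors.

For the stacks you have:

1. Identify the same tissue volume using stable landmarks, such as vessel shadows. Count in 3D with fixed settings, starting with diameters of 0.5–5 µm.
2. Drop sessions with an obscured view or shifted mean punctum intensity, since altered visibility imitates gain or loss.
3. Calculate D = count/volume and percentage change = 100 × (D₂ − D₁)/D₁.
4. Plot each field before pooling, and account for fields from the same tadpole. Call the result net change, because equal addition and removal cancel.

For next week's animals:

1. At each age, take a stack every 30 seconds for up to 30 minutes.
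2. Track in 3D, initially treating steps above 0.1 µm/s as movement. Check that this exceeds the jitter of stationary spots.
3. Separate small from large puncta by fitting a Gaussian mixture to diameters, and give the fraction of each moving within a fixed window.
4. For those that move, report speed, plus path length and net displacement each divided by movie duration.
5. Give splitting and merging separately as 100 × events/(puncta × minutes).

These starting values rest on limited work in mouse cortex, and the size of the overnight error has not been measured. Your movies will show whether tadpole puncta stray beyond any reasonable matching radius. You would also need a postsynaptic label before calling them synapses, since some could be unpartnered terminals or cargo in transit.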